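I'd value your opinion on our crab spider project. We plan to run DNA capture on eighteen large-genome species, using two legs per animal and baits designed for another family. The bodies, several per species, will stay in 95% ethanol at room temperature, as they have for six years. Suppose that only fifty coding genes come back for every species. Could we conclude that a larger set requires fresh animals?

That conclusion would set a limit on preserved material without testing the most direct readout. Such limits tend to be too low, because a signal can be much tougher than the specimen carrying it. Fluorescent proteins anchored in cell membranes, for instance, still outline neurons after freezing, ethanol and xylene, although soluble ones disappear.

Your fifty genes would mainly reflect what those baits can catch. They would say nothing about the transcripts in the bodies, which need only persist as overlapping fragments, and which dehydration probably protects. You could spend seasons replacing perfectly useful spiders.

Years in 95% ethanol without a freezer can leave enough RNA for a few thousand single-copy orthologs shared across species, and BUSCO recovery approaching 90%. Test that before recollecting. Set vouchers aside, grind a few whole bodies over liquid nitrogen, and extract in TRIzol with glycogen. Judge the full size distribution on a Bioanalyzer Pico chip, since a natural break in many arthropods' 28S rRNA distorts integrity scores. Then sequence amplified cDNA from the best extracts. Only repeated failure would justify saying that a species needs fresh material.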